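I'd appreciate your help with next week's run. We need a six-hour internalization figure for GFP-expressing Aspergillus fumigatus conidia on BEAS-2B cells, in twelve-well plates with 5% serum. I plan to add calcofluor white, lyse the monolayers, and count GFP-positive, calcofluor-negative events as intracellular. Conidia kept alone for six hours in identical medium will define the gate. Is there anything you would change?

I would change the readout. Under these conditions, most conidia score calcofluor-negative without having entered a cell, so your gate will greatly exaggerate internalization. Identical timing and medium won't help, because the control lacks host cells.

Stain the conidia with calcofluor before adding them. Fix at six hours, mark membranes with fluorescent wheat germ agglutinin (5 µg/mL, 30 minutes) in a color distinct from GFP, and take confocal stacks through entire cells. Your figure should be the percentage of cell-associated conidia enclosed by the cell boundary in three dimensions.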